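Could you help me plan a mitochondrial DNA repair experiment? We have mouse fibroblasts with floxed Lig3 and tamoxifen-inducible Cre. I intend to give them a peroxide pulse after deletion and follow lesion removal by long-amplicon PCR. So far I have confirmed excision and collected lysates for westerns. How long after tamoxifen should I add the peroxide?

Let ligase activity decide. In chicken DT40 cells, it collapses within two to three days, whereas the band lingers beyond the onset of apoptosis. Reports from other labs are mixed, so establish your own timing.

Prepare dialyzed whole-cell extracts daily from treated and untreated fibroblasts, and monitor apoptosis and mitochondrial DNA content. Give 0.5 to 2 µg of extract one hour at 25°C to join 50 ng of cohesive-ended plasmid in 20 µl (20 mM HEPES pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, 1 mM DTT). After deproteinization and electrophoresis, divide products by products plus linear DNA, and calibrate against diluted control.

In DT40 this mostly reflects LIG3, despite the cellular roles of LIG1 and LIG4. Test that specificity with ligase-deficient mouse extracts. Depleted samples should stay inactive at tenfold input and recover with about 5 ng of purified LIG3.

Add peroxide when activity has bottomed out and cells remain healthy, even if the blot is positive. Bear in mind that undetectable traces could still support repair.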